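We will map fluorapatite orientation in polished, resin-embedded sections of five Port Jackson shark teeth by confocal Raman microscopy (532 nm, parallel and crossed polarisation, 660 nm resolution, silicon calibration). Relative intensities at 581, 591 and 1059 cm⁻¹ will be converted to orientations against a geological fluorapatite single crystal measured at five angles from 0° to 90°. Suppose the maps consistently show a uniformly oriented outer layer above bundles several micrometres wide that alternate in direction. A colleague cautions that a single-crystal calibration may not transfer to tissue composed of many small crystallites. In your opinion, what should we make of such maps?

The obvious reading is that the enameloid has an aligned outer layer over crystallite bundles running in alternating directions.

That would be undone if the crystallites had a different Raman response from the reference, or if averaging many of them could invent the pattern. However, shark enameloid is highly crystalline fluorapatite, and the polarisation dependence of its phosphate bands comes from the same lattice symmetry as in the geological crystal. A 660 nm spot does contain many crystallites, but aligned ones respond much like a single crystal, while disordered ones give weaker polarisation contrast. Such averaging, along with minor chemical substitution, could shift the calculated angles somewhat. It would not create sharply organised, alternating domains, because the same calibration applies to every pixel. Bundles several micrometres wide also span several resolution elements, and the pattern recurs across five teeth.

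The straightforward reading holds. The maps show a real, uniformly oriented outer layer above alternating bundles, with each angle representing the local average direction of the crystallites' c-axes.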